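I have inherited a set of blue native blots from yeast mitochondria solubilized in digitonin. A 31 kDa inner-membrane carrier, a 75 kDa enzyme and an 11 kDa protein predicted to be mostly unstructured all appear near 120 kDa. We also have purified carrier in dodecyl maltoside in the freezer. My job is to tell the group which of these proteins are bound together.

A small carrier and an unstructured protein stand out, because neither need run at its mass. Detergent and lipid could bring the carrier to 120 kDa as a monomer. The unstructured protein could arrive there as a self-oligomer while its real complex runs much higher. The tidy sum of 117 therefore settles nothing.

I need measured positions above all. I will run dilutions of each purified component on native and SDS gels, watching for ladders that disappear with SDS. Then I will assemble the pairs and the trio, verify them, and run them chilled beside extract, blotting full lanes.

The freezer stock is in a different detergent. Before rejecting any carrier-containing candidate, I must match the extract's detergent and lipid or spike the standard into it.

Afterward, I will see whether co-immunoprecipitation follows the band across knockout and rescue strains with measured expression. I will propose contacts only where both kinds of evidence agree. These shifts are not consistent across labs, so I must test them here.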